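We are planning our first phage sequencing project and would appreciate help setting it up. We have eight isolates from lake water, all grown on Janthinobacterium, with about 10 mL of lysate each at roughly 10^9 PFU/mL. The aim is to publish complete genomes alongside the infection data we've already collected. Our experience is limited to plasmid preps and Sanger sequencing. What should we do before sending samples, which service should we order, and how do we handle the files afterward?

I'd extract the DNA yourselves and order Illumina 2 x 150 bp sequencing from a small genome service. About 100 to 200 Mb per phage is ample. Ask for a ligation library from sheared DNA, because tagmentation loses the genome ends. Include your host strain, which helps identify contaminating reads and induced prophages.

Each isolate should have had three rounds of plaque purification and come from the stock used in your infection experiments. Reserve 2 mL, and try one extraction first. Filter the rest at 0.22 µm, treat with DNase I and RNase A (about 10 µg/mL each, with magnesium, for an hour at 37 °C), then precipitate overnight at 4 °C with 10% PEG 8000 and 1 M NaCl. Pellet at 10,000 g for 20 minutes and resuspend in SM buffer. Add EDTA to 20 mM, digest with proteinase K and 0.5% SDS at 56 °C for an hour, and finish with a genomic DNA cleanup column or phenol and chloroform.

Expect a few hundred nanograms at best for a 50 kb phage, so check the provider's minimum and grow more lysate if needed. Quantify by Qubit, since NanoDrop overestimates dilute preps, and look for one high molecular weight band on a gel.

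Trim the reads with fastp, subsample to roughly 100-fold coverage, as excessive depth can fragment assemblies, and assemble with SPAdes. Galaxy lets you do this in a browser. You want one dominant contig with even coverage when the reads are mapped back. Check completeness with CheckV and termini with PhageTerm, using all the reads. Sanger sequencing can settle ends and small gaps, and Nanopore is the fallback for stubborn repeats.

Even three rounds of purification can leave a second phage, so map the full read set and assemble whatever doesn't map. A second well covered phage genome suggests a mixed stock, as do many mixed bases, since close relatives can collapse into one contig. In that case your infection data describe the mixture, so separate the phages, confirm each by genome-specific PCR, and retest them.

Annotate with Pharokka, review the calls by hand, and compare the eight with VIRIDIC, since some may be duplicates. Submit genomes to GenBank and reads to the SRA several weeks before the manuscript.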